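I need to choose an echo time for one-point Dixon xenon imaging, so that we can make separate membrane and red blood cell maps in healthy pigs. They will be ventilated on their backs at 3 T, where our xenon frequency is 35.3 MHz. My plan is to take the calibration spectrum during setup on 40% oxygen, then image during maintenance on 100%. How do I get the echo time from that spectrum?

Take the calibration spectrum on the oxygen setting you will use for imaging. Your planned switch lowers a pig's red cell shift from about 209 to 207 ppm, although arterial saturation hardly changes. Human blood would suggest the opposite direction. The membrane peak remains near 197 ppm.

Dixon separation needs a 90° phase difference. Ignoring phase gained during the pulse, TE = 1/(4Δf), where Δf in hertz is 35.3 times the separation in ppm. A 12 ppm gap gives about 0.59 ms, whereas 10 ppm gives about 0.71 ms. Keeping the setup value would leave you near 75° and mix the two maps. Use your measured gap and your sequence's timing correction for the final value.

Remeasure the red cell to membrane ratio as well, since Dixon processing uses it and it rises by about a fifth.

Before any contrast, check that the gap narrows and recovers over 40%, 100% and 40%, with inflation fixed and blood gases confirming the return to baseline. Then calibrate and image every pig at one oxygen setting.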